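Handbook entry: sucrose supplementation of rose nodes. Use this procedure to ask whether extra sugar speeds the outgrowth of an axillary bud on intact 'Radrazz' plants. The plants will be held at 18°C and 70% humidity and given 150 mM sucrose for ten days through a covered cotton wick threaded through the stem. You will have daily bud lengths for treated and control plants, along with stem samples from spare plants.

1. Check the concentration before choosing the route. In 'Radrazz' under these conditions, evaporation makes sugar solutions of 300 mM or more crystallize along even a protected wick, and those are fed through a cut leaf stalk. This procedure uses 150 mM, within the 50–200 mM range that suits wicks, so set it up as usual.

2. Choose plants at the same stage, mark the same node on each, and assign treatments at random. Buds at different positions differ in their readiness to grow, which could obscure an effect of sugar.

3. Thread the cotton through the stem by the marked node, place its free end in the reservoir, and cover the exposed length. The cover limits drying between the reservoir and the plant.

4. Fit control plants with identical wicks supplying 150 mM mannitol. They then share the wound and the osmotic treatment, which helps you separate those effects from that of sucrose.

5. Inspect the reservoirs daily and refill them as needed. The cotton has to stay in the liquid to keep supplying the stem.

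6. In the spare plants, supply about 3% of the sucrose as ¹³C-sucrose. On days four and eight, compare their stem enrichment with that of plants given water by wick. This confirms delivery, which you will need to know if the buds do nothing. Sample buds as well if you intend to claim that they imported the sugar.

7. Measure the marked buds at the same time each day and compare sucrose with mannitol, counting each plant as one replicate. Record the light level, since under low light sucrose can reach the stem without releasing buds.

There is no reason to sacrifice part of a leaf at this concentration. Run all ten days with protected wicks.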